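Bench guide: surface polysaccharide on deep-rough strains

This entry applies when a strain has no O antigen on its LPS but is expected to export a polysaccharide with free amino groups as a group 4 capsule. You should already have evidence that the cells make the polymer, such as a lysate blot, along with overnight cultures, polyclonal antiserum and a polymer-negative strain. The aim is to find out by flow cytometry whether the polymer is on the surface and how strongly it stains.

Most people would first wash and stain live cells to spare the epitopes. Here that can give a weak, erratic signal, probably because capsule detaches. What matters most is fixing before any wash.

1. Dilute to OD600 0.05 and grow to 0.5, about 2.5 × 10^8 cells/mL, to standardize growth phase.
2. Pellet gently, only once, since extra handling risks losing polymer.
3. Resuspend to 2 × 10^7 cells/mL in PBS with 0.5% formalin (about 0.2% formaldehyde). Leave out Tris, glycine and BSA, which use up fixative.
4. Agitate at room temperature overnight. The amino groups probably become cross-linked to nearby chains and proteins, while polyclonal binding can survive.
5. Wash away the formalin, then add antiserum for one hour at 4°C. Titrate between 1:500 and 1:10,000 to find the clearest separation from the negative strain.
6. Remove unbound antibody with PBS containing 1% BSA, then label with fluorescent secondary for one hour on ice.
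7. Wash, post-fix for 20 minutes on ice in 4% formalin in PBS, and acquire. This stabilizes the stained sample but cannot replace the first fixation.
8. Subtract the secondary-only mean fluorescence from the stained mean to remove background.
9. On first use, stain several independent cultures both live and fixed, each with polymer-negative and preimmune controls. The method rests on one polymer and polyclonal serum, so adopt it only if specific staining becomes stronger and steadier while controls stay negative.
10. Shorten fixation if it reduces the signal, since epitopes may be damaged. Dot-blot the washes if you suspect shedding.
11. If surface location is critical, confirm that fixed cells exclude an antibody to a periplasmic protein, because the periplasm also contains polymer.

No general correction factor or best fixation time is known. Monoclonal epitopes may be more fragile, and polymers lacking free amino groups may gain nothing.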